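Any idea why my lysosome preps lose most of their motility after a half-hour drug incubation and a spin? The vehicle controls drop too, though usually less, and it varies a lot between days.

My best bet is the spin, with ageing during the incubation adding to it. Pelleting and resuspension can clump or damage lysosomes and strip loosely bound motors, and how hard you pipette varies from day to day. Since the vehicle controls suffer too, fix the handling before judging the drug.

Split one prep, without drug, into four aliquots: assayed immediately, spun immediately, held for 30 minutes, and held then spun. Add a fifth held with vehicle to check the solvent.

If the spin is responsible, collect the lysosomes on a dense iodixanol cushion at the lowest speed that recovers them and resuspend with a wide-bore tip. Better still, skip it and add the drug directly to the motility chamber, with a motor-only control for direct inhibition.

If waiting is responsible, try 5 to 10 minutes or incubate on ice, provided the drug still acts. Keep about 250 mM sucrose, 1 mM DTT and protease inhibitors present, and assay with fresh 1 mM MgATP and a regenerating system. If it's the solvent, keep DMSO at or below about 0.5%.

Should motility stay low, try adding back cytosol, as rescue would suggest a lost soluble factor. The extra drop with drug may be real, so compare it with a same-day vehicle control at the same age, alternating which you image first.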